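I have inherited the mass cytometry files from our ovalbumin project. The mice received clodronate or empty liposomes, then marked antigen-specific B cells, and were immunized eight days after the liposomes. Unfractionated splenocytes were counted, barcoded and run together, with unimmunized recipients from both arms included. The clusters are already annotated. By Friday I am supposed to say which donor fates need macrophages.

I could scale clusters to cells per spleen, but clodronate can drastically deplete B cells overall, even with that delay, and every fate would then look unprimed. I will graph total B cells separately, since this loss is thinly documented and inconsistent across labs. If they are down, I will calculate 100 × donor cluster events ÷ all B lineage events, plasmablasts included, within each spleen. My unimmunized samples should show similar donor frequencies between arms. If their donor numbers match instead, I will stay with counts.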